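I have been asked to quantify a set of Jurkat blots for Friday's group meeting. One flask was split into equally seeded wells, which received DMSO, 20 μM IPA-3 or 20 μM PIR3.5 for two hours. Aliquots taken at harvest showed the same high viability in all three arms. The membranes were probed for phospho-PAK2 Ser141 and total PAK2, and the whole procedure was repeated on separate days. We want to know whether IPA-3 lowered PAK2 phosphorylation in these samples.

An inactive isomer is a useful reference only when it does no substantial damage of its own to the cells being tested. PIR3.5 can fail that requirement badly. Two days at 20 μM can kill most of an HL-60 culture, far more than IPA-3 does, and the comparison then says nothing about mechanism.

My samples, though, were equally viable in every arm, in the very line and at the very dose and time that were blotted. Cell death is not distorting the control lane. I am also making no comparison between lines or seeding densities, where unequal drug accumulation would matter.

The ordinary analysis is therefore right. I will check that the bands are unsaturated, subtract local background, divide phospho-Ser141 by total PAK2, and express each ratio relative to that day's DMSO lane. Then I will plot all three arms with the individual repeats visible. If the ratio falls with IPA-3 and holds with PIR3.5, I will report that IPA-3 reduced PAK2 phosphorylation in Jurkat cells at two hours.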